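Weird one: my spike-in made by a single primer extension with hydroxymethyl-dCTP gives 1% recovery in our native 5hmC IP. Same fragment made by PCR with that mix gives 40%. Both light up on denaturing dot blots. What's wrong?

Probably nothing is wrong with the synthesis. A single extension gives one hydroxymethylated strand paired with unmodified template, whereas PCR modifies both strands. In duplex DNA, an antibody can bind a CpG with 5hmC opposite unmodified C poorly, yet bind well when the partner is 5hmC or 5mC. That is the likeliest cause, though it needs checking for your antibody and such a heavily modified fragment. Denaturing removes that distinction, so both blot well.

The other candidate is leftover template. If extension was incomplete or the template was double-stranded, unmodified DNA counts in your qPCR input but can't be captured. A positive dot blot wouldn't reveal that.

To separate these, IP both spike-ins native and denatured, alongside an unmodified control. Heat at 95 °C for 10 minutes and snap-cool on ice before adding antibody. If duplex structure is responsible, the extension product should rise to roughly half the recovery of the denatured PCR product, since only half its strands are modified. If it stays low, check extension on a gel and remake it with single-stranded template and excess primer.

For a routine positive control, use the PCR product, but keep the other one. Genomic 5hmC is sparse and often asymmetric, so your native IP could be missing real sites, particularly those opposite unmodified C, and 40% will overstate its sensitivity. If denaturing rescues recovery, denature your samples too, after adapter ligation if sequencing, and include an IgG control. If they must stay double-stranded, switch to 5hmC-Seal.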